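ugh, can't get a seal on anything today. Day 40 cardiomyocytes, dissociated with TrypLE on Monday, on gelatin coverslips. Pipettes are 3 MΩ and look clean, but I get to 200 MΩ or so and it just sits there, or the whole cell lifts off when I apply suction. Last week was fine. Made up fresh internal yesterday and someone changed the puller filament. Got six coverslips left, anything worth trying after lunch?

My first bet is the filament, because a clean 3 MΩ pipette can still have a different tip shape. Rerun the ramp test or heat calibration, pull a fresh batch at 3 to 5 MΩ, and fire-polish lightly. Better still, borrow a few from another puller.

The new internal is next. Over lunch, check its pH (7.2) and osmolarity (about 10 mOsm below the bath), and filter it. On the first coverslip, use the new pipettes with last week's internal or a neighbour's. If they seal, switch to yesterday's batch to see whether it's also at fault. Give each combination three or four cells.

The lifting could just be from sucking harder on bad seals, but gelatin holds these cells poorly on glass. Pick well-spread cells, slow the perfusion, and approach with slight positive pressure. Release it at the first dimple, wait 20 seconds, then use minimal suction and ease the holding potential to -70 mV once you pass 100 MΩ. If you use amphotericin, keep the very tip free of it.

If good pipettes and trusted internal still fail on two coverslips, it's probably this dissociation. Feed the other four and try again in a day or two, when they may have recovered and attached better. Plate the next lot on Matrigel or fibronectin, with the shortest TrypLE exposure that works.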